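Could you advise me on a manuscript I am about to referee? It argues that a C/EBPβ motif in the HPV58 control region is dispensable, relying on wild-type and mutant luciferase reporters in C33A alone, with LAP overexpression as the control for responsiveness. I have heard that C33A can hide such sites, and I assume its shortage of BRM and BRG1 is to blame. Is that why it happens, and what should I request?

Mutating an activating C/EBPβ site in HPV18 or HPV33 cuts activity roughly fourfold in HeLa but barely affects it in C33A, although LAP still stimulates the HPV33 promoter there. Scarce BRM and BRG1 could be responsible, but so could too little of the activator itself. HPV58 need not follow suit, and labs' results vary, so the authors should check their own cells. Request about three independent side-by-side transfections in C33A and HeLa, comparing mutant with wild type within each line. Recommend revision, with "dispensable" withheld until that comparison is in.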